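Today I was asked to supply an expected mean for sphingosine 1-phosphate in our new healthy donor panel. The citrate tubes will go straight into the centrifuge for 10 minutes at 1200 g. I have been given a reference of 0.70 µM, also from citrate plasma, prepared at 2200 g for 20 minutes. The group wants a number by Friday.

Harder spinning does not necessarily mean less S1P. Once platelets are gone, 20 minutes at 2000 g or beyond can push it up a little, maybe because crowded erythrocytes deform and release some. My instinct to raise the estimate for our softer spin could be backwards.

Everything hinges on whether we actually remove the platelets. Our setting lies within the 1000–2000 g, 10-minute window that can do so, but labs differ and the cause is unknown. I need counts for both preparations. If ours are high, I'll add 15,000 g for 10 minutes on the separated plasma before freezing, then recount.

Only with removal confirmed will I offer 0.70 × 0.9 = 0.63 µM, clearly labeled a guess. I must also check that our citrate dilution corrections match.

Since experience elsewhere is mixed, I want our own factor. I'll halve each donor's fresh sample, run both protocols, and calculate exp(mean(ln(ours/reference))) with a confidence interval. That factor times 0.70 will replace Friday's estimate.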